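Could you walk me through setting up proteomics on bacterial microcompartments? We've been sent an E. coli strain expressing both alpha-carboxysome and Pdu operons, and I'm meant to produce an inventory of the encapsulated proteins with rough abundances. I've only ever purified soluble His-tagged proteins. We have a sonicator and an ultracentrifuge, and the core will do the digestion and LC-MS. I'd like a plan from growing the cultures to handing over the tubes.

I'd split each harvest and run both standard purifications. Despite their similar sizes, the compartments needn't copurify, so a single or blended protocol could miss one cargo set. Check this in your E. coli, ideally alongside single-operon strains.

1. Grow three independent 800 mL LB cultures and an empty-vector control. Induce both operons at OD600 0.5 as the sender recommends, then grow overnight at 25°C. Halve each before lysis.
2. For carboxysomes, sonicate on ice (twelve 30-second bursts, with rests) in TEMB (10 mM Tris pH 8, 1 mM EDTA, 10 mM MgCl2, 20 mM bicarbonate) with 10% CelLytic B and protease inhibitors. Clear at 12,000 g for 10 minutes and pellet at 47,000 g for 30 minutes. Resuspend gently in TEMB and run 10 to 50% sucrose gradients at 105,000 g for 30 minutes. Dilute and repellet the peaks.
3. For Pdu, mix 10 mL of 50 mM Tris pH 8, 500 mM KCl, 12.5 mM MgCl2 and 1.5% 1,2-propanediol with 15 mL B-PER II, 5 mM mercaptoethanol, lysozyme, DNase and protease inhibitors. Rock the cells in this for 50 minutes at room temperature, then work cold. Clear as above and pellet at 20,000 g for 20 minutes. Wash, resuspend in Tris with 50 mM KCl, 5 mM MgCl2 and 1% propanediol, and clear briefly.
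4. Check all fractions by SDS-PAGE and both preparations by negative-stain EM. Assay Rubisco and diol dehydratase in both, since shell proteins can mix. If either compartment is missing, check the debris pellet first.
5. Freeze about 20 µg of each preparation in the core's preferred buffer.

Give the core both operons' protein sequences, mention the detergent, and request iBAQ abundances within each preparation. Copurification doesn't prove encapsulation, so also submit neighbouring fractions: real cargo should peak with shell proteins. Rehearse with one culture first.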